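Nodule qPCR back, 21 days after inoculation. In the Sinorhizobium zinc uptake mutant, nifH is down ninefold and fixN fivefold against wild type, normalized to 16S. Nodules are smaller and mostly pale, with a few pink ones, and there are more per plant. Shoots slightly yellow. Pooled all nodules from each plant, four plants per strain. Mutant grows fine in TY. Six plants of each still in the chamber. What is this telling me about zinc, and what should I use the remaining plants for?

Zinc uptake is probably needed for an effective symbiosis, but this doesn't show that zinc regulates nifH or fixN. Numerous pale nodules and yellow shoots indicate poor fixation, and pooled RNA may simply reflect fewer mature bacteroids. TY supplies enough zinc to hide an uptake defect.

1. Harvest three plants per strain now. Count and weigh pink and pale nodules separately, then freeze some for qPCR. Normal expression in pink mutant nodules would implicate pooling.
2. Section a few to distinguish poor infection from early senescence. Surface sterilize, crush and genotype isolates from pink ones, which could hold contaminants or revertants.
3. Give the other three per strain about 10 µM zinc sulfate for two weeks. Pinker new nodules would suggest zinc limitation, to be confirmed with unsupplemented controls and a complemented strain.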